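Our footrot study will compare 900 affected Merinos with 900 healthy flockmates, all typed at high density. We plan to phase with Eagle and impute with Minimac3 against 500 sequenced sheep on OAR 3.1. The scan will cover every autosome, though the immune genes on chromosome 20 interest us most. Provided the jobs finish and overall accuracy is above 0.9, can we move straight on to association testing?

Not yet. Minimac3 will get through the autosomes, including the part of chromosome 10 at 70–74 Mb that can halt FImpute. Yet accuracy drops below 0.7 there and in several other regions, among them the major histocompatibility complex at about 25–28 Mb on chromosome 20. Misaligned duplications may contribute.

Chart the weak spots first. In five rounds, set aside 100 of your reference sheep, leave only their array markers visible, and impute them from the other 400. Score each hidden variant by the correlation of its imputed and real genotypes, and summarise the scores as means for successive 1-Mb windows. Tag any conspicuous dips, with 0.7 as a loose benchmark.

Next, retain only variants whose Minimac3 R² exceeds 0.4, and redraw the chart. Almost every window will now top 0.9, but you will give up around two in three missense variants and one in three intergenic ones. A quiet immune region therefore cannot rule out a footrot effect.

Run the chromosomes uncut, test the retained variants, and regard hits in tagged windows as tentative.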